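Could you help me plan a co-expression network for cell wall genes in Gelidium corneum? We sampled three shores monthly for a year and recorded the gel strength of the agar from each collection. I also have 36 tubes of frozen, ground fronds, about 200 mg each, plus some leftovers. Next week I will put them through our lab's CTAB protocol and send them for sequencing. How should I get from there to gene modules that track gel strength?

Agar-producing reds generally give roughly four or more times as much RNA, in better condition, with quick guanidine lysis and a silica column as with CTAB/lithium chloride. CTAB mainly benefits phenolic-rich browns. Change the extraction first, because uneven degradation can create false modules. Lyse the powder straight from frozen using a standard guanidine-based plant column kit, and add DNase treatment. Few species have been tested, so try your leftovers in triplicate, looking for sufficient yield and a 28S/18S ratio of at least 1.0. Then sequence, build modules and relate them to gel strength.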